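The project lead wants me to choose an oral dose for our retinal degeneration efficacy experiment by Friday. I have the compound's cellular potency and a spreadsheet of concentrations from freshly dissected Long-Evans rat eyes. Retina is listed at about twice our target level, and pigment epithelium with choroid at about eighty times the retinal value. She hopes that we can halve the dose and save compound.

That eightyfold gap in freshly dissected, pigmented eyes stops me. Barely over 1% pigmented tissue in the retinal sample could explain its entire signal, so I cannot justify halving the dose.

I need cleaner retinas first. I will sample the fluids in situ, fix new eyes in 10% neutral buffered formalin for 90 minutes at room temperature, then peel the layers apart and check them histologically. Drug loss should be small, but that is thinly established, so I will compare pooled posterior tissue against unfixed fellow eyes before choosing a dose.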